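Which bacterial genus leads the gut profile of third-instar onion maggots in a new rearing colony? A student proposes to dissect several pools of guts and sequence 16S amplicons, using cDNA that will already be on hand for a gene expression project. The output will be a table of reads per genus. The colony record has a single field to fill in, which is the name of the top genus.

Begin with what produces a read. A genus with N cells and an average of t recovered templates per cell contributes about N × t templates, so its share is N × t divided by the sum of those products over all genera. For DNA, t reflects gene copies, and dead cells can contribute. For RNA, it reflects ribosomal RNA. The two sets of shares therefore need not agree.

That matters when shares become mixing volumes. Onion maggots given strains in roughly RNA-based proportions survive worse than germ-free ones, while roughly DNA-based proportions support normal survival. Recipes should thus default to DNA and, because DNA and RNA comparisons vary among labs, be checked against natural-community and germ-free animals.

This record asks only which share is largest. In onion maggots, either template serves to name that genus, even though the size of its lead changes. No percentage will be turned into an inoculum. The student should sequence the cDNA, total the reads by genus, and enter the name at the top.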